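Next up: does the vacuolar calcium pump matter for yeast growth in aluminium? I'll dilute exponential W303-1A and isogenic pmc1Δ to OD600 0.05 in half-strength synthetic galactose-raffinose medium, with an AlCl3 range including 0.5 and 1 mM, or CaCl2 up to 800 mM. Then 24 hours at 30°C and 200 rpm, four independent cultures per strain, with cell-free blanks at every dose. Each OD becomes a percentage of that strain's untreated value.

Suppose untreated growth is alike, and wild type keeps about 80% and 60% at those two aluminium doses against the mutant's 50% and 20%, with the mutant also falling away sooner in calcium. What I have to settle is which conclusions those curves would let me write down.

Pmc1 pumps cytosolic calcium into the vacuole, so cells lacking it normally grow well until calcium becomes a burden. The earlier decline in CaCl2 is therefore the expected phenotype. Blanks remove turbidity from the medium, and scaling to untreated growth isolates the effect of each dose.

Could the mutant just be frail? A broadly sick strain would probably already lag in half-strength galactose-raffinose, and this one matches its isogenic parent. It might be sensitive to some other stresses, but that would only undercut a claim that the defect is unique to aluminium. My question is whether the pump matters in aluminium, and the gap is large: the mutant manages about five-eighths of wild-type growth at 0.5 mM and a third at 1 mM.

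With the four cultures agreeing, I can write that AlCl3 inhibits growth dose-dependently, that deleting PMC1 increases sensitivity to both aluminium and calcium, and that Pmc1 is needed for normal aluminium tolerance in this medium. That is consistent with a protective role for vacuolar calcium sequestration.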